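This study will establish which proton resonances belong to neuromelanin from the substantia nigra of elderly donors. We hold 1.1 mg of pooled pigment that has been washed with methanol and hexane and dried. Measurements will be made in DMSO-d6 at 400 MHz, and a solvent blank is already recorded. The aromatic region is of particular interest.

Assignments will await repeated extraction and diffusion measurements, because the first extract may carry loosely associated compounds that no blank reveals. The same pellet will receive four successive 0.7 mL portions of solvent, each stirred very slowly for 48 hours without sonication and recovered by centrifugation. Since roughly 95% stays undissolved, each spectrum will require WATERGATE and about 8,000 scans. We will accept resonances that persist and, in DOSY, diffuse no faster than dolichol at 5.1 ppm. The aromatic resonance at 7.2 ppm is expected to wash out and will not be attributed to melanin.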